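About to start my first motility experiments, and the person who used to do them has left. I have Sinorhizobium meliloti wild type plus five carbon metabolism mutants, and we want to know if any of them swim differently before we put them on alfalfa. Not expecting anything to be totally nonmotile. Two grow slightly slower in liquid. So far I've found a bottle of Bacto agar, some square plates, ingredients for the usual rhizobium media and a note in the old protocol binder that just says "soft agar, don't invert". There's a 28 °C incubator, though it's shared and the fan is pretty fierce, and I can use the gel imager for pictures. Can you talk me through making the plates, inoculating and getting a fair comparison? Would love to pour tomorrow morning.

I'd use Bromfield medium, which is 0.4 g tryptone, 0.1 g yeast extract and 0.1 g calcium chloride dihydrate per litre, with 3 g Bacto agar. Autoclave, cool to about 50 °C, mix well and pipette equal volumes, about 35 mL for a 10 cm square plate or 50 mL for 12 cm. Leave them level, lids on, for a few hours or overnight, keeping that time consistent. Never invert them, as the agar will slide out.

Start TY cultures today if you can, since they may need two days. Subculture to exponential phase, adjust to an OD600 of 0.3 and inject 2 µL halfway into the agar. Put wild type and up to three mutants on each plate, well spaced, and rotate positions. Aim for three plates per mutant on each of three separate days.

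Incubate at 28 °C in a lidded box with damp paper towel to protect them from the fan. Photograph daily with white light and a ruler, expecting useful halos in two to three days. Measure before they meet, and express each diameter relative to wild type on that plate.

Halos reflect growth and chemotaxis as well as swimming, which matters for metabolism mutants. For any that differ, especially the two slow growers, measure growth in liquid Bromfield and watch the cells under a microscope. If one grows poorly there, try soft minimal medium with a carbon source all six use well.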